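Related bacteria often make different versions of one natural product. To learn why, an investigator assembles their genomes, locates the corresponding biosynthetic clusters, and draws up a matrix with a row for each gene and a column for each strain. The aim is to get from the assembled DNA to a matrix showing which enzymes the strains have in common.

Let antiSMASH predict the genes from every strain's bare nucleotide FASTA, using `--genefinding-tool prodigal`. This choice follows from how a matrix cell gets filled.

A cell records a match between proteins, and a protein is available for matching only if its gene was annotated. Default Prokka locates RNAs before running Prodigal, which gives, in essence:

Reported coding genes = Prodigal's calls − calls overlapping a predicted RNA.

The subtraction ignores strand, so one short, dubious antisense tRNA can cost a whole enzyme gene. Given an annotated record, antiSMASH adopts the remainder and predicts nothing further, even with gene finding enabled. An empty cell can thus mean either that the DNA lacks the gene or that the filter removed it.

Starting from FASTA eliminates the subtraction. The same reasoning applies to every column, so published relatives need the same treatment wherever their DNA is available. Because Prodigal can also miss genes, test the remaining blanks with tblastn. How often the filter affects clusters is unknown, but comparing the two sets of calls by position will show whether it affected yours.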